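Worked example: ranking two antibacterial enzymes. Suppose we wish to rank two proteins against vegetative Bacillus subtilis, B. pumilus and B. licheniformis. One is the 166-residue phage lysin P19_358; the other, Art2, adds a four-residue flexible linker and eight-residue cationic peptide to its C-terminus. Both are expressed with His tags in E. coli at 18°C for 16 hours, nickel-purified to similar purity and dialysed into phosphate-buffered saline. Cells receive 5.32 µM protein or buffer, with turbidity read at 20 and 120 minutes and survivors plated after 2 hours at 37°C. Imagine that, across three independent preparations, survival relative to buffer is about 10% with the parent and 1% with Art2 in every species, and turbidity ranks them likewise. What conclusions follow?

Let's imagine that we rank Art2 first and later find we were wrong, although the buffer controls behaved perfectly. Which step could have fooled us? Equal molarity, similar purity and three preparations make a dosing accident unlikely, so we need something that happens only when protein is present.

One candidate is clumping. A cationic tail could stick cells together, so that several survivors yield one colony. To explain our result, Art2 would need to pack about ten times more live cells into each colony-forming unit than the parent does, in all three species, with clumps that survive dilution and also lower turbidity. That is a lot to ask of eight residues in physiological salt. Extra lysis by a wall-degrading enzyme explains both readouts more simply, and a glance under the microscope would distinguish the two.

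Could Art2 instead stay bound and keep killing on the plate? Some of that is possible, and it would inflate the kill credited to the two-hour incubation. But turbidity gives the same order before anything is plated, so carryover cannot have created the ranking.

We might also wonder whether the extension changes the enzyme's fold. A short tail on a flexible linker is unlikely to rearrange it much. Even if a structural change accounted for the whole gain, Art2 would still be the more active protein. Only our explanation would change.

So we conclude that both proteins kill vegetative cells of all three tested Bacillus strains, and that Art2 ranks higher at 5.32 µM under these conditions. It gives about a two-log reduction against the parent's one log, leaving tenfold fewer survivors, and the turbidity supports greater lysis. That does not mean tenfold greater catalytic activity or potency, and it leaves open how the extension helps.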